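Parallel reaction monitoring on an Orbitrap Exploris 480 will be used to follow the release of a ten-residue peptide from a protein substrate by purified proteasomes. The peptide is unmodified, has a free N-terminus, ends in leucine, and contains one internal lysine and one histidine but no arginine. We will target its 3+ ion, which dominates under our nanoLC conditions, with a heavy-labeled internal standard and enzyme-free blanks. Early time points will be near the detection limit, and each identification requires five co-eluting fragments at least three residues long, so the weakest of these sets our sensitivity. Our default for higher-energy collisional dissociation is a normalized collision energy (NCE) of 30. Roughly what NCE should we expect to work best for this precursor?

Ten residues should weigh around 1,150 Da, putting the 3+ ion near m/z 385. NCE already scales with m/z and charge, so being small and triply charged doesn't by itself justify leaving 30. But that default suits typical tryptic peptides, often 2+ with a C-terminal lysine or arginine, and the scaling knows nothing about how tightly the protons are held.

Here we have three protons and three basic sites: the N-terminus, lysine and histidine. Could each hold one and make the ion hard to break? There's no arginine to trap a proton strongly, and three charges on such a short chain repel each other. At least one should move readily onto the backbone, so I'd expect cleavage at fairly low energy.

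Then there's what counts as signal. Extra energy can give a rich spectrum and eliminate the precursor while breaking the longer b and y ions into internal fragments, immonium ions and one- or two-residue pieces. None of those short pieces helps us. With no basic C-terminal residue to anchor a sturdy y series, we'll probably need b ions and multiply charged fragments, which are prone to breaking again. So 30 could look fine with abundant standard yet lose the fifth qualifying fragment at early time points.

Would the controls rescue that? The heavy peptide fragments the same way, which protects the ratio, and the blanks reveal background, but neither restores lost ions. The energy itself has to be right, then, and the issue is whether this ion needs a modest trim or a drastic cut. Counting only side chains, we have one lysine and one histidine against a charge of three. The leftover proton has just the weaker N-terminal amine to sit on, so it may well trigger cleavage along much of the chain with hardly any activation. We don't need to use up the precursor, either. We only need five long fragments to be as strong as possible.

I can't get from that picture to an actual setting. It took measurements on such ions to show that the drop can be drastic: a short 3+ peptide with more charges than basic residues can peak around the mid-teens, with enough different fragments present to satisfy a rule like ours. The basis for any exact figure is thin, so our own peptide should have the last word.

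My expectation is about 16. Let's infuse the heavy standard, scan NCE from 4 to 42 in steps of 2 with five scans per setting, and adopt the value where the fifth-ranked fragment of at least three residues is highest.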